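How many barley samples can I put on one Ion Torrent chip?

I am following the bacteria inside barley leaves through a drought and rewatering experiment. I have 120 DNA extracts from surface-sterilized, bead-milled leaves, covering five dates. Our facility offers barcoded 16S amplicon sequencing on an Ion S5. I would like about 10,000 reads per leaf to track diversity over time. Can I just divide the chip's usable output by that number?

That division would count every read as bacterial. Your extracts are mostly barley DNA, and general 16S primers also copy chloroplast and mitochondrial genes, whatever the sequencer. You could end up estimating diversity from a hundred bacterial reads and mistaking sampling noise for a drought effect.

Sequence a pilot before filling a chip. Use 799F/1193R, which amplify V5–V7 and discriminate against chloroplasts, and confirm that the facility's chemistry covers that length. Excise the bacterial band, leaving the longer mitochondrial one behind. Classify the reads and calculate f = bacterial reads/total reads. Experience differs between labs, with host reads ranging from almost none to more than nine in ten, so check your own leaves. A gel cannot tell you, as chloroplast and bacterial products are similar in size.

If host reads are scarce, keep that protocol. If they are plentiful, see which organelle supplies them. In wheat leaves a mitochondrial blocker alone can suffice, but your barley may need both blocked.

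Align your cultivar's relevant rRNA genes with the primers and a broad range of bacteria. Choose oligos that match the host perfectly and bacteria poorly, melt above the primers, and end in a 3′ C3 spacer so they cannot be extended. They may sit in mid-amplicon.

Put them in the first PCR: 25 µL, high-fidelity polymerase, about 25 ng of DNA and 0.2 µM of each primer. Try 1–2 µM blocker, adjusting it along with annealing temperature. Follow with bead cleanup, size selection and barcoding.

Next, run about three extracts blocked and unblocked, plus a blank. Recalculate f, look for missing taxa, and compare at equal depth using weighted UniFrac and PERMANOVA. Slight bias could still escape notice.

Finally, take the bacterial depth D at which rarefaction levels off. Divide the chip's filtered output by D/f, using your lowest f, and hold the protocol constant across all five dates.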